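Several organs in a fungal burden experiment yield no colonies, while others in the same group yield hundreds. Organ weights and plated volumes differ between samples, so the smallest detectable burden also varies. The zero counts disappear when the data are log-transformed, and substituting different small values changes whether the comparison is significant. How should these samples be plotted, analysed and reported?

Keep every sample, and treat those with no colonies as below their own detection limit. If significance depends on the value you substitute, that comparison is partly testing your choice of number.

Calculate each limit as the burden that one colony would represent. In CFU per gram, this is total homogenate volume divided by the product of tissue weight and the volume of undiluted homogenate plated, summed across plates. For example, plating 0.1 ml of a 1 ml homogenate from 0.2 g of tissue gives a limit of 50 CFU/g.

Plot every animal on a log axis, showing negative samples as open symbols at their individual limits. Show medians, reporting them as below detection when half or more of a group is negative.

For analysis, I would fit a negative binomial model to the raw colony counts, with group as the predictor and the log of the grams of tissue actually plated, allowing for dilution, as an offset. This accepts zeros and accounts for unequal sampling. In R, glm.nb in MASS will do it. Analyse each organ type separately, with one summed count and corresponding tissue amount per animal, and check that the model predicts roughly the observed number of zeros.

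If you only have calculated burdens and limits, use left-censored (Tobit) regression on log CFU/g. With small groups or mostly negative samples, both models become unreliable. In that case, tie all values below the highest detection limit and use an exact rank test, or compare proportions above that limit with Fisher's exact test.

Report the number negative per group, the detection limits, and the fold difference with its 95% confidence interval. Include one alternative analysis as a sensitivity check, and say if the conclusions differ. Describe negative organs as having no detectable growth, since sterility is unproven. Next time, choose the analysis beforehand and plate more of each homogenate to lower the limit.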